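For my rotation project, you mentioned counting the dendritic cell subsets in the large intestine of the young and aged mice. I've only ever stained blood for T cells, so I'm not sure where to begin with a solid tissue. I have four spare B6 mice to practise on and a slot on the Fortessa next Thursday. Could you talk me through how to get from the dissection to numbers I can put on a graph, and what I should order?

You'll digest the colon into single cells, then stain much as for blood. Practise on two mice before Thursday and use two on the day.

Order collagenase VIII, DNase I, counting beads, compensation beads, Fc block, fixable viability dye and antibodies to CD45, CD11c, MHCII, CD64, Ly6C, CD24, CD103, CD11b, CD14, CD26, CD3 and CD19. Check colours against our Fortessa's filters.

1. Remove the whole colon, trim the fat, open, rinse, weigh and cut into 5 mm pieces.
2. Shake twice for 15 minutes at 37°C in calcium/magnesium-free HBSS with 2 mM EDTA, discarding the liquid.
3. Rinse well, since EDTA inhibits collagenase. Mince and shake in 10 ml RPMI with 10% serum, 1 mg/ml collagenase and 50 µg/ml DNase for 30 minutes at 37°C.
4. Filter at 70 µm and wash cold. Apply viability dye, Fc block, then antibodies for 30 minutes on ice. Wash and add counting beads.
5. Gate live CD45+ singlets, exclude CD3, CD19, Ly6C (monocytes) and CD64 (most macrophages), then split CD11c+ MHCII-high CD24+ cells by CD103 and CD11b.
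6. Plot the CD103− CD11b+ cells as CD14 against CD26. Count CD26+ cells as DCs, with or without CD14. Tally CD14+ CD26− cells separately, as they're probably macrophages lacking CD64. Check this split in every mouse, since age might change it.
7. Calculate cells per colon as subset events divided by bead events, times beads added, divided by the fraction stained. Plot one point per mouse.

Bring spleen as a staining control and tubes omitting CD64, CD14 and CD26 in turn. If viability is below 70%, shorten the digest. Later, always process young and aged mice together.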